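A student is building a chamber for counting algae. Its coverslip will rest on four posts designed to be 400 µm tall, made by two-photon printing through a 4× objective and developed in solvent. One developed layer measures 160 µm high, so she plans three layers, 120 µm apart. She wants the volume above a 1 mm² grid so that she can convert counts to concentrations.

**1. Can she assume 0.4 µL?**

No. Overlapping layers can still shorten, buckle or vanish during development. Single-layer height may overstate workable spacing roughly fivefold, although that factor comes from one system.

**2. How should she establish the depth?**

She should develop full-height blocks spaced at 10–120 µm, inspect them sideways, and adopt the widest spacing that reliably preserves shape and height. Volume is grid area times measured post height.

**3. Could stronger exposure save her three-layer plan?

Neither extra power nor slower scanning is likely to. She should space layers closely and scan faster.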